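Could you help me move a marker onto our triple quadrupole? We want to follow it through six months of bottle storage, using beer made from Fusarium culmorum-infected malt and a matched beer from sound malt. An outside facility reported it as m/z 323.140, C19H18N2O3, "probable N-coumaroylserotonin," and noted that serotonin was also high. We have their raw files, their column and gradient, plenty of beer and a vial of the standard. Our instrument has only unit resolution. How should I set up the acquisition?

Normally you would infuse the standard and keep its strongest fragments, but that assumes the vial and the beer hold the same compound. In this kind of beer, expect that they may not. Coumaroylserotonin gives an acyl ion at 147.044, while the infection marker gives cinnamoyl at 131.050 and carries the extra oxygen on its amine. Neither the formula nor high serotonin reveals the difference, and you could spend six months recording the wrong channel.

Start with a positive-mode product ion scan of 323.1 in the affected beer. This is the injection that matters most, and unit resolution is enough because the candidates lie 16 Da apart. Subtract the acyl ion from the precursor. A fragment at 131 with a loss of 192 points to cinnamoyl and an oxygenated serotonin or isomer, 147 with 176 to coumaroyl and serotonin, and 163 with 160 to caffeoyl and tryptamine. Verify the accurate mass in the facility's files if they include MS/MS.

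Assuming you find 131, monitor 323.1 → 131.05 and try 103.05 and 77.04 for confirmation. Step the collision energy over repeated injections of beer extract. Leave 323.1 → 147.04 running while you develop the method.

Add 307.1 → 131.05 and 307.1 → 177.1 to look for a slightly later companion, tentatively cinnamoylserotonin, which shares the acyl group.

Now use your vial to spike the extract. If the standard appears at 147 as a peak separate from the native 131 peak, the facility's name is excluded. Before storage begins, check that your transitions coelute, correspond to the facility's feature and respond more strongly than in the sound-malt beer.

Plot the time course as the relative response of a putative oxygenated cinnamoyl-serotonin derivative. Concentrations need a matching standard, and the amine remains unconfirmed. The supporting evidence is narrow, so let your own scan decide.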